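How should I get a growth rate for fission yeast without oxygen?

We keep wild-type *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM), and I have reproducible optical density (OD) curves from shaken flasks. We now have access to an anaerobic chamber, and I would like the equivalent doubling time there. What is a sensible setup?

Most people would move an aerobic inoculum into the chamber and fit the first rise. However, lipids made in air support a few divisions even when growth cannot last.

This yeast needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C. Results in EMM differ between laboratories for unknown reasons, though, so pilot it at your intended temperature.

Grow an aerobic EMM overnight at 30 °C. Passage it in oxygen-purged EMM inside the chamber until exponential growth ends, then inoculate your measurement flasks. Treat yeast extract with supplements (YES) likewise, and run both media in air too. Include anaerobic *S. pombe*, whose sustained growth would suggest oxygen contamination.

If EMM works, doubling time is ln(2) divided by the exponential slope of ln(OD) against time.

If aerobic EMM and anaerobic YES grow but anaerobic EMM fails, use YES. A tested defined alternative is yeast nitrogen base without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine.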